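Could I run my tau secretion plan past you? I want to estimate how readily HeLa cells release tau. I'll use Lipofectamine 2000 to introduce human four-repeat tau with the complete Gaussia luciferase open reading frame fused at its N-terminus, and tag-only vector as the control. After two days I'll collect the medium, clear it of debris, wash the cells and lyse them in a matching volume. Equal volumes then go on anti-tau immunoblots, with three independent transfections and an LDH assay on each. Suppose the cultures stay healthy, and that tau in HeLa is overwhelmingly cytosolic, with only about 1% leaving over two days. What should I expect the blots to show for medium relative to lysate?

Could the tag itself drive export? Here it will, because complete Gaussia luciferase includes its own signal peptide. At the N-terminus, that directs the fusion into the endoplasmic reticulum and out by conventional secretion, so the 1% figure for cytosolic tau no longer applies. LDH will stay low, and the tag-only control will be blank with anti-tau, so neither will warn you. To measure tau's own release, use untagged tau or delete the signal peptide.

As planned, expect a strong fusion band in the medium, far above 1% of the total and possibly exceeding the lysate, reflecting secretion driven by the luciferase.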